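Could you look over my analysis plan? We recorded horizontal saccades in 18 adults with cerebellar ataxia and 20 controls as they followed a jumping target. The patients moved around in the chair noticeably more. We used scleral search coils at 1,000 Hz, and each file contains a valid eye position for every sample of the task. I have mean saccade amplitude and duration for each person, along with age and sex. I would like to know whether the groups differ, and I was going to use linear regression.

The standard analysis regresses each person's mean on group, age and sex, and its weakness is that it can credit the diagnosis with differences in tracking quality. This happens when one group has more invalid samples, as when a camera keeps losing the pupils of restless participants. Gaps cut, split or erase saccades, especially long ones, so that group can seem to make shorter movements even though every recording passes exclusion. Such data need a second fit with percent invalid samples as a continuous covariate.

Your coils, however, returned a valid position at every sample. The patients' movement produced no gaps, and a loss covariate would be a column of zeros with no slope to estimate. Your planned regression is the right one.

1. Confirm that the same saccade detection settings and trial rules were used for both groups.
2. Keep one row per person, containing mean amplitude, mean duration, group, age and sex. With no repeated rows, you need no participant random intercept.
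3. Plot both outcomes by group, and check that the groups cover similar ages.
4. Fit `amplitude ~ group + age + sex` and `duration ~ group + age + sex`.
5. Inspect the residuals for unequal spread and for individuals with undue influence.
6. Report each group coefficient with its 95% confidence interval, in degrees for amplitude and milliseconds for duration.
7. State in the methods that neither group had any invalid samples during the task, so readers can see that missing data cannot explain a difference.

If you later move the task to a video tracker, calculate each person's loss and compare the groups before reusing this plan. For the present recordings, go ahead as you intended.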